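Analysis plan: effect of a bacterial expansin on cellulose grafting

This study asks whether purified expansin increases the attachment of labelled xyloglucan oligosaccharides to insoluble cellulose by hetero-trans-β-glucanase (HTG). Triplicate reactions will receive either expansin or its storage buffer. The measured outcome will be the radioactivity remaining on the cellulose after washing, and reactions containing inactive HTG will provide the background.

The primary endpoint will be R, background-corrected counts with expansin divided by those without. We will not default to HTG's optimum, pH 5.5, because stimulation there is insignificant and active expansin could be missed. It should be greatest at 4.5 and intermediate at 6–6.8. Since supporting evidence is narrow, a pilot covering pH 4.5, 5.5, 6 and 6.8 will identify the highest repeatable R with ample signal. Both arms will contain excess bovine serum albumin, which leaves genuine stimulation intact while guarding against nonspecific effects of adding protein.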